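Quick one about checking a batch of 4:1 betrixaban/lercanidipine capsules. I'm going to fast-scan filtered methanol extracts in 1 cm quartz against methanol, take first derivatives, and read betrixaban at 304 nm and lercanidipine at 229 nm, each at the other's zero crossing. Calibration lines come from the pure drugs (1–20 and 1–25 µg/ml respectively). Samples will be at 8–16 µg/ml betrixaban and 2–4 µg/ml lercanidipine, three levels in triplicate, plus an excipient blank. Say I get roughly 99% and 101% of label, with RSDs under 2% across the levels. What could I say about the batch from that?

You could say that the sampled capsules contain, on average, essentially the labelled amount of both drugs, in the intended 4:1 ratio, assuming the excipient blank is flat. At that precision, 99% and 101% aren't meaningfully different from 100%.

The reading I'd think hardest about is lercanidipine, because it is the minor component and a slightly misplaced zero crossing would let the fourfold excess of betrixaban contribute at 229 nm. Agreement across levels wouldn't expose that, since the drugs dilute together. However, a bad batch would only read 101% if the interference happened to cancel its error almost exactly, and your pure betrixaban standards, scanned with the same settings, already show whether the derivative is zero there. With betrixaban also on target, correct content is much the likeliest explanation.

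Both sample ranges sit within their calibrations, and the RSDs show adequate precision despite the fast scan. I'd report mean contents of about 99% of label for betrixaban and 101% for lercanidipine.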